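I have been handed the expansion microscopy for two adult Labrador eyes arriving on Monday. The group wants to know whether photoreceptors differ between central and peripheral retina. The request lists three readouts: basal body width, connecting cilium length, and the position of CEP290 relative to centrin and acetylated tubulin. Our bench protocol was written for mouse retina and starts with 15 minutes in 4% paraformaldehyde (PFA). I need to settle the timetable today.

All three readouts lie in the basal body or connecting cilium, below the outer segment. That decides the fixation. Brief fixation causes trouble in dog retina when outer segments must be imaged, because they break and swell unevenly, probably through poor stabilization of their membrane stacks. For that job I would use 3 hours in 4% PFA and another 24 hours in 2%. The structures on my request hold up after 15 minutes, so I will follow the bench protocol.

1. I will take off the cornea, remove the lens and vitreous, and give the eyecups 15 minutes in 4% PFA.
2. I will take 5 mm punches from both regions and lift the neural retina off the pigment epithelium, keeping track of where each piece came from.
3. The pieces will spend Monday night at 37°C in 2% acrylamide and 1.4% formaldehyde.
4. On Tuesday they will get 90 minutes in monomer without initiators. With initiators added, they will set for 45 minutes on ice and an hour at 37°C.
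5. I will heat the gels in SDS buffer at 95°C for 90 minutes, expand them, and label acetylated tubulin, centrin and CEP290.

I need a scale for every gel, so I will divide its expanded diameter by its starting diameter, expecting around 4.2. Dividing the tubulin width of the connecting cilium by 201 nm should give a local factor near 3.8. That reference is a mouse value, and I will note the assumption when reporting corrected dimensions. I also expect centrin within the axoneme and CEP290 around it.

Ragged outer segments would not be a reason to repeat this run. I will simply tell the group that these gels are unsuitable for any later analysis of outer segment shape.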